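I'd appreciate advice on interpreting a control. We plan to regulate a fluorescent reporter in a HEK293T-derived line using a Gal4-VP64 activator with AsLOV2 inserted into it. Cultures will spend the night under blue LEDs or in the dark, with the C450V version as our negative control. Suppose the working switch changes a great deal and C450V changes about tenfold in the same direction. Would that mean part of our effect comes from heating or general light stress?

That result would not establish heating or stress. Although C450V is called locked, in this type of switch it can respond to a night of blue light by around twentyfold. Dividing its response out could remove a real part of your AsLOV2 effect. The lit mimic I532E/A536E responds too, whereas the dark mimic Q513L does not. Findings vary from lab to lab, so settle it in your construct as follows.

1. Make Q513L, using full-length phototropin numbering, and keep C450V. Include I532E/A536E only if you need a lit mimic.
2. Run the mutants alongside the parent switch and Gal4-VP64 lacking AsLOV2. Give each a dark culture and one exposed at your real intensity for the whole night.
3. Keep the reporter below saturation, which could hide a response. Subtract the autofluorescence of reporter-free cells, then divide dark output by lit output for each construct.
4. Look first at the protein lacking AsLOV2. If it responds, light is affecting the assay independently of the domain, and you should examine temperature and dose. If it is flat while C450V responds, C450V is unsuitable as a locked control. It may be changing conformation without the cysteine-flavin adduct or, less likely, suffering local damage from excited flavin. The verdict is the same either way.
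5. Require two things of a dark-state control: a ratio near one, and an absolute output matching the parent's in darkness. Apply both to Q513L, because a dead activator is also flat. C450V can fail the second requirement too, since it can lower this switch's output without any light.
6. If your switch is off in darkness, confirm that the mutant protein is expressed, for example by immunoblot.

Use whichever mutant holds the parent's dark level in both conditions. If both fail, report neither as locked.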